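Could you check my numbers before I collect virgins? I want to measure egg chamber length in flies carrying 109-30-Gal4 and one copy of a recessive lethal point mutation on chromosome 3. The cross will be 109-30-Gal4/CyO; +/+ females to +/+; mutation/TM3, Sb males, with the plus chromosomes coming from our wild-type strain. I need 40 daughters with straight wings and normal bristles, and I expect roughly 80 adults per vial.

The standard calculation works for this cross. I would hesitate if the driver were going opposite a mutant version of its own chromosome, because an enhancer-trap chromosome can behave as a mutant too. Your driver is inserted in *sickie* and fails to complement the lethal sick^NP0608. Although that has been reported only briefly, those two CyO stocks should give few or no straight-winged adults instead of a third. For pairings of that sort, I would check the host gene and count a small cross before expanding.

Your mutation is on chromosome 3, whereas the driver is on chromosome 2, and each will lie over a wild-type homolog. They cannot be alleles, and combining them won't make a shared lethal homozygous.

Half the offspring receive the driver, half independently receive the mutation, and half are female. The wanted fraction is therefore 1/2 × 1/2 × 1/2 = 1/8, or about ten flies per vial. Four vials will give 40 on average. Go ahead with those and your customary spares, and select against Curly and Stubble.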